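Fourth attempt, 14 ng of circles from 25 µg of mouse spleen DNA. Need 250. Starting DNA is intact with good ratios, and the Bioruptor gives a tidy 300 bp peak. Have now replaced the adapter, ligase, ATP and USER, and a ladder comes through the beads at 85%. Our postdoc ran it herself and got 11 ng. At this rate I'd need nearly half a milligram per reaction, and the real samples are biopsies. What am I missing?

My best bet is the sonication. Even a tidy peak can give few circles, possibly because damaged ends ligate poorly and fragments need hairpins on both ends to survive. Try fragmenting 4 µg of EDTA-free spleen DNA enzymatically (KAPA HyperPlus, for example), using a time course to hit 300 bp. That can yield 250 ng, but the gain varies, so test before using biopsies.

Replace the T4 PNK too. USER leaves 3' phosphates that PNK must remove before circles can close.

Take Qubit readings after every cleanup. Both exonuclease stages normally lose plenty, so look for near-total loss:

- If it comes at Plasmid-Safe, circles still aren't closing. Use fresh ligase buffer and about 5 ng/µl DNA.
- If it comes at lambda exonuclease/Exo I, the hairpins aren't attaching. Replace the end-repair and A-tailing reagents.
- If it comes earlier, remake the PEG/NaCl used for with-bead cleanups, which a ladder on fresh beads wouldn't test.

If yield stays too low for biopsies, consider CHANGE-seq (about 5 µg), or find sites in plentiful DNA from the same strain and check the biopsies by amplicon sequencing.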